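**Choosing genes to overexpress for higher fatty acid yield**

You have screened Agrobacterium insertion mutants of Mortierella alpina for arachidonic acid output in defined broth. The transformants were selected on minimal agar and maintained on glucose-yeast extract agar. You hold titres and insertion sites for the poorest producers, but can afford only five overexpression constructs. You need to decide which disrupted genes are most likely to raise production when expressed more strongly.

**Action:** Test purified hits for growth without supplements before choosing any gene. Prepare single-spore, bacteria-free cultures on rich agar. Inoculate equal numbers of washed spores onto separate plates of rich medium, selection medium lacking antibiotics, and production medium. After about a week, compare colony width and density with the parent.

**Reason:** Ranking by lost titre favours strains that barely grow. Auxotrophs can get through minimal selection, possibly on nutrients from nearby bacteria or hyphae, although that route is not established. Almost all such survivors then become hits, so even rare ones could take several of your five places. Extra copies of a vitamin synthesis gene may do nothing for a parent that already makes enough.

**Follow-up:** For strains needing rich medium, try amino acids, vitamins and nucleobases in mixtures and then individually. Replace any nitrate with ammonium as a separate test. Remeasure dry weight and titre in production broth.

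**Decision:** Demote hits when a nutrient restores both measurements. Favour those with normal biomass and low output, and verify them by complementation before building constructs.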